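Chemical footprinting is meant to reveal which guanines in folded DNA are exposed, by cutting there and displaying the fragments as bands. The thymine substitute aminoallyl-dU is also cut, by an unknown mechanism. Its bands can imitate exposed guanines, so the DNA seems less protected than it is.

A kinase used to prepare a crystal sample is meant to phosphorylate one peptide site. It probably also phosphorylates the attached linker, which can bind in the peptide's place and be misidentified in a blurry map. The two share a pattern: the procedure creates an extra species, and the reader gives it an expected name.

**Worked case**

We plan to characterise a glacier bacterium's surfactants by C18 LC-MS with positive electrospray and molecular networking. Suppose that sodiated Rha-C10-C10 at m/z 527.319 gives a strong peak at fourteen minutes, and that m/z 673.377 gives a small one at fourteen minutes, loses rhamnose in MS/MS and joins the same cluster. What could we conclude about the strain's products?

The spray stands where the cutting chemicals and kinase stood, and the heavier ion is the signal with a ready name. Its timing suggests that one compound left the column and became two ions. Reporting both would overstate diversity, while calling the lighter a fragment could discard the real product.

The parallels can't tell us which ion came first. It is a particular fact about rhamnolipids that electrospray can apparently add rhamnose as well as remove it, probably by attaching freed sugar to intact molecules. Such ions even appear in networks. Provisionally report Rha-C10-C10, with its weak partner as a probable artifact. Then compare retention with both standards, and test whether pure mono-rhamnolipid at a similar concentration generates m/z 673.377. Claim di-rhamnolipid only if it has its own peak, normally earlier, and don't take its absence to mean that the strain cannot make it.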